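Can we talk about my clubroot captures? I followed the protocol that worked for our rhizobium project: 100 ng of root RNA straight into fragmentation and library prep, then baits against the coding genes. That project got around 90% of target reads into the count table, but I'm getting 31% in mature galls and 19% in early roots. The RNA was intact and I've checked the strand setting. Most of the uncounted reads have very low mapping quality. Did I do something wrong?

Your bench work was probably fine. The likeliest problem is that the protocol has no rRNA removal step. Coding baits alone can be enough for a bacterium yet leave heavy rRNA with a eukaryote, especially when it is scarce, as in your early roots. Plasmodiophora has repeated rDNA, so those reads map equally well to several places, get very low mapping quality and go uncounted.

Carryover varies between labs, so check where the low-quality reads pile up in one gall and one early sample. That should separate three causes:

1. If they sit on rDNA, it is rRNA carryover. Add poly(A) selection before fragmentation, which works here because clubroot, unlike rhizobium, has polyadenylated mRNA. Also search your baits against both host and pathogen rDNA and drop any matches, as rRNA fragments are sometimes annotated as coding genes. Dropping baits alone may not cure it.
2. If they match the plant better, host reads are being forced onto the pathogen reference. That would also fit the poorer early samples, where there is little pathogen. Remap to both genomes together, including organelles and rDNA.
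3. If they fall across pathogen coding genes, suspect gene families or redundant reference sequences. Remove duplicate contigs, or quantify with Salmon and summarize by gene.

For the next attempt, I'd take 500 ng to 1 µg of DNase-treated RNA through a stranded poly(A) library prep, then capture as before. Even then, budget for roughly half of target reads being counted, as rhizobium's 90% isn't a fair benchmark. If 100 ng is all you have, choose a kit rated for that input and expect a few more PCR cycles. Depletion is the fallback, but the probes need to cover Plasmodiophora as well as the plant. Try two galls and two early samples first, and compare distinct coding fragments per million reads sequenced.

Keep your current data, since the counted reads are still usable and deeper sequencing may be enough if duplication is low. Just avoid mixing the two preparation methods within a comparison.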